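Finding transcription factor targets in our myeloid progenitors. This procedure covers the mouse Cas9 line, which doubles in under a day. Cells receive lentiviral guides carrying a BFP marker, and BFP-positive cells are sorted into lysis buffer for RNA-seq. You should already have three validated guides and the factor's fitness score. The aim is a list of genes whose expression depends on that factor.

Most people would wait a week for complete knockout, but the response may have vanished by then.

1. Harvest on day 4, or day 2 for essential factors, with time-matched controls. Later, knockouts may compensate or be outcompeted, even among BFP-positive cells and for factors scored non-essential.
2. Check each new factor on days 2, 3, 4, 5 and 7, because experience elsewhere is mixed. Keep the earliest reproducible time.
3. Repeat any late negative at days 3–5 before believing it, since deeper sequencing cannot recover a response that has ended.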